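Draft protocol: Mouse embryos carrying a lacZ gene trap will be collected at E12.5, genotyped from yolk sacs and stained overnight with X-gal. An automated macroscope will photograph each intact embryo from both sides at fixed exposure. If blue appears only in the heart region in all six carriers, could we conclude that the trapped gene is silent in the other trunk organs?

Comments: These images flatten adjoining organs, some naturally dark, into one view. Dye in a dark structure gives little contrast and may seem to belong to whatever borders it. Here the blood-laden liver borders the heart and could be falsely declared silent. E11.5 enhancer reporters suffer this error even when they look clear, probably for that reason. I suspect it at E12.5 too, so the conclusion needs a check:

1. Embed heart-positive carriers and a wild-type littermate without xylene, which can dissolve the blue precipitate.
2. Cut 5 µm sections spanning heart and liver, and confirm that the cardiac stain persists.
3. Seek blue liver cells on at least two sections without counterstain.
4. If none appear, stain frozen liver sections directly before calling it negative, since substrate penetrates older embryos less well.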